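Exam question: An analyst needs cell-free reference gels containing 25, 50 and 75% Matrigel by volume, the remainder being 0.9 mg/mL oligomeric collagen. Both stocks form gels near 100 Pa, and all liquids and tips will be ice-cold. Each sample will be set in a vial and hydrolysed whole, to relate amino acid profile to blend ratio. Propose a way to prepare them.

Model answer: Premature gelling would spoil the pipetting, but cold handling prevents it. Combining two network formers also lowers the concentration of each, and stiffness declines faster still. For this pair, G′ should persist at 25% Matrigel and drop below both pure values at 50–75%, probably from dilution and lost fibril connections.

Such softening misleads only when the readout depends on structure or mechanics. Hydrolysis destroys both, and a soft gel still contains all the protein put into it. Ordinary volume mixing is therefore right. Pipette collagen and Matrigel into the vials at 3:1, 1:1 and 1:3, mix, set at 37 °C, and hydrolyse the entire contents.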